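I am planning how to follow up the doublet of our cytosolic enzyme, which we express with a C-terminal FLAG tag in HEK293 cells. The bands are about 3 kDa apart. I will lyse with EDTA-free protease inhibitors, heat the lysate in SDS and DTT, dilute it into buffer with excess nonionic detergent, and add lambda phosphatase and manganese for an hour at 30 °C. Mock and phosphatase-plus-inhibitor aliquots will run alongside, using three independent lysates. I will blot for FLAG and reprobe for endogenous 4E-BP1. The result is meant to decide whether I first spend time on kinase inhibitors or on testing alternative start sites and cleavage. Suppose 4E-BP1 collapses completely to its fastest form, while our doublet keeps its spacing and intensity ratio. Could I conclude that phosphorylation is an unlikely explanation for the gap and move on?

An unchanged doublet is informative only if the phosphatase had a fair chance to change it. Residual SDS could have inactivated the enzyme, or something in the lysate could have tied up its manganese. However, you dilute into excess nonionic detergent and leave out EDTA, and the complete collapse of 4E-BP1 shows that the enzyme worked in the very tube that held your protein. The mock and inhibitor aliquots let you attribute that collapse to phosphatase activity.

Could a phosphate on your enzyme have stayed hidden while those on 4E-BP1 were removed? In a native lysate that would be a real concern, because 4E-BP1 is largely disordered and a folded protein can shelter a site. You have heated everything in SDS and DTT first, which disrupts folds and strips away binding partners. Some local refolding after dilution is possible, but it would have to protect nearly every molecule for an hour to leave the ratio untouched. Lambda phosphatase also acts on phosphoserine, phosphothreonine and phosphotyrosine, so the usual candidates are all within its reach.

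Nor is the blot likely to conceal a response. You already resolve the two bands, and even partial removal of a phosphate responsible for the gap should move signal from one to the other. Stable spacing and a stable ratio across three independent lysates argue against that. Your protein could still carry phosphates that do not affect its mobility, but those would not explain the doublet.

An unusually resistant site remains conceivable, though you are only choosing which experiments to do first, and that choice can be revisited. The alternatives also fit comfortably. Both bands retain the C-terminal FLAG, and 3 kDa corresponds to roughly 27 residues, which a downstream start or a cut near the N terminus could readily remove.

So yes, with that result you could conclude with good confidence that phosphorylation is an unlikely cause of the gap. Run the experiment as designed and, if the doublet holds, turn to start sites and cleavage.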